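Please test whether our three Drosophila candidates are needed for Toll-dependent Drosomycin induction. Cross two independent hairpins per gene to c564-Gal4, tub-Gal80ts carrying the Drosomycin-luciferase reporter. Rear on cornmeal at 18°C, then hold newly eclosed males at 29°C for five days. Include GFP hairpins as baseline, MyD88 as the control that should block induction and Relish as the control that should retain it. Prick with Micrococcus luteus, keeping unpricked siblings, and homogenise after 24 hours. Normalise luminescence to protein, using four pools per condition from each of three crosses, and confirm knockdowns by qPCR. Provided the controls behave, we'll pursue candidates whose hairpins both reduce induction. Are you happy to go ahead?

A fall in luminescence could reflect something other than weaker Toll signalling, so I considered what else separates the knockdown flies from their baseline. The shift to 29°C affects physiology and can reduce luciferase activity, but the GFP hairpin flies share that temperature history, along with the driver, reporter and engaged RNAi machinery. Rearing at 18°C limits developmental effects, and five days is a reasonable period for adult knockdown. A long-lived protein could persist despite a good qPCR result, but that would weaken a negative rather than create a hit.

The challenge suits the question, since Micrococcus luteus has lysine-type peptidoglycan and Drosomycin is strongly induced at 24 hours. Wounding and Imd signalling can contribute some expression, but loss of induction with MyD88 and retention with Relish would show that your signal mainly depends on Toll. A sterile prick is unnecessary because you are not trying to separate injury from bacterial recognition. The driver is active beyond the fat body, but you make no claim about tissue.

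Protein normalisation deserves a closer look, because a knockdown that damaged the fat body could lower reporter output more than whole-fly protein. Restricting knockdown to adults reduces that risk, and unpricked siblings give a partial check on shifts in basal output. Whether a hit acts within the pathway or supports the responding tissue is a question for the follow-up you already intend. Off-target silencing is unlikely to give the same result with two independent hairpins, and males are free of the variation in protein content that eggs would introduce.

I am happy to go ahead as planned. Provided the controls behave and knockdown is confirmed, I am fairly confident that candidates for which both hairpins reduce induction will be worth pursuing.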